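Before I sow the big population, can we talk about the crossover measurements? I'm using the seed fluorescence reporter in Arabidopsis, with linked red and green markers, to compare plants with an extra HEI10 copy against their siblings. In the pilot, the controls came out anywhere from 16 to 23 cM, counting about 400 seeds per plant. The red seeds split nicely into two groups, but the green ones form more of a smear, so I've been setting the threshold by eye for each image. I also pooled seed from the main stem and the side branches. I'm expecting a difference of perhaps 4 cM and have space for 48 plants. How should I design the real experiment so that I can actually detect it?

Grow 24 plants per genotype in randomised positions and count 1,500 to 2,000 seeds each. Sampling error at 400 seeds is about 2 cM, which explains most of your pilot spread. The larger count halves that, making 4 cM readily detectable when you compare plants as replicates.

Fix the green scoring before sowing, using your pilot seed. Image dry, clean seeds in one layer at a fixed, unsaturated exposure, with nonfluorescent seed as a reference. The smear probably reflects one versus two copies, so you only need to separate negative from positive. Apply one thresholding rule blind and check that each colour segregates 3:1. If green still overlaps, change reporter lines.

Harvest only main stems, since branch position can affect recombination. Sow seeds preselected as hemizygous for both markers in coupling, with spares for HEI10 genotyping.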